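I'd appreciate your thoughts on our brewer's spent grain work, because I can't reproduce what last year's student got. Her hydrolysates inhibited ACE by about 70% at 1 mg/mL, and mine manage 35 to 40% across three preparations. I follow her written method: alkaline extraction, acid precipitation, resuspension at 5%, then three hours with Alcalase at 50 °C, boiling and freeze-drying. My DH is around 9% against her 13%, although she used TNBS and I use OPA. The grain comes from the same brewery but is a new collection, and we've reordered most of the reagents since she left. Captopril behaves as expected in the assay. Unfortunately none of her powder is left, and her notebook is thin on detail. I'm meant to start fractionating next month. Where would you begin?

I'd begin with the digestion, particularly pH control and Alcalase activity. My best bet is that yours is less complete, although OPA and TNBS can disagree enough that 9 versus 13% doesn't prove it. Your method mentions no pH, and acid-precipitated protein needs bringing up to about pH 8 and holding there. She may have done that without writing it down, so ask her if you can, along with whether her dose was per gram of protein or powder.

Next, check what 1 mg/mL contains. Neutralisation salt and co-extracted carbohydrate can dilute the peptides considerably, especially if she washed the precipitate or centrifuged the digest and you don't. Measure nitrogen and ash, and compare samples on a protein basis. After that I'd suspect the grain, since malt, mashing and wet storage all vary. The assay is least likely, but captopril only reassures you if its IC50 matches, so run a full curve and confirm her substrate and ACE concentrations.

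This week, take one batch of extract, hydrate it for an hour at pH 8, and run three digests: your current method, pH held at 8, and pH held with three times the enzyme. If no dose is specified, start at 1% Alcalase on protein. Sample at 0, 1, 2, 3 and 4 hours, boil, centrifuge, and measure DH and inhibition, with sample blanks because these extracts are coloured. Run TNBS on a few samples too.

If holding pH restores activity, you have the missing step. If only extra enzyme does, assay your bottle on casein and adjust the dose. If DH stays low and ash is high, carried-over salts or other small solutes might be suppressing hydrolysis, so compare washed or dialysed precipitate with untreated at the same remeasured protein concentration. If you reach 13% by TNBS and inhibition stays low after allowing for protein content, try a fresh grain collection, frozen the same day.

I wouldn't delay fractionation to chase her number. Your three preparations agree, and 35 to 40% is workable. Make one large batch under your best conditions, determine its IC50, keep reference aliquots, and start with a 3 kDa ultrafiltration, which often enriches the activity.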